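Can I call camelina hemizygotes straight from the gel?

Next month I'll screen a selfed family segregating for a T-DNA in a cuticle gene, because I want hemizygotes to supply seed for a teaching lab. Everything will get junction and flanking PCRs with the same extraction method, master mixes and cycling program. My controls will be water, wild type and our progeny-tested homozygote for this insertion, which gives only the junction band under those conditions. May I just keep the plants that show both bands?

Yes, you can read those as hemizygous.

The time to worry in a polyploid like camelina is when you don't know what the flanking primers do in a plant with no intact target. At one camelina insertion site, they amplify a related locus of the same size in that circumstance, so homozygotes show two bands too. With an unproven assay and a family short of homozygotes, you would sequence each candidate's own flanking product before calling it.

Your homozygous control already answers that question. Its genotype was confirmed independently through its progeny, both of its target copies are interrupted, and it still contains the related loci. Even so, it produces no flanking band under your conditions. Your primers therefore stay specific when the intact target is gone, and a flanking band in a carrier means that an intact allele is present.

There's no reason to pay for sequencing or new primers. Run the three controls alongside the family as planned, and keep the two-band plants for your class seed.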